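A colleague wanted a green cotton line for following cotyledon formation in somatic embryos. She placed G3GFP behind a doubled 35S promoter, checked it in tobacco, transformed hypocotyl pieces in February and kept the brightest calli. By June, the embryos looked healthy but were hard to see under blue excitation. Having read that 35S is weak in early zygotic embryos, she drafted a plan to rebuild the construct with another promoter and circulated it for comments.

The first thing to change is the fluorescent protein. G3GFP tends to lose brightness as cotton callus forms embryos, whereas sfGFP and Clover remain strong with an identical vector and promoter. Doubled 35S is therefore quite capable of lighting up four-month somatic embryos, whatever it does in early zygotic ones. Her tobacco and callus checks both came before the point at which these variants diverge.

She should keep the backbone, substitute Clover, and regenerate several independent lines alongside G3GFP and an empty vector. Callus, stage-matched embryos and regenerated organs should be imaged at one set of green settings. At each stage, she should subtract the empty-vector reading and divide G3GFP brightness by Clover brightness.

A decline in that ratio across lines implicates the variant. If both reporters fade, her promoter idea deserves attention, along with tissue effects. Replication matters because the fading is unexplained, is known from one cultivar, and could partly reflect insertion sites.

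Meanwhile, she should keep the pale embryos for PCR and western blotting.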